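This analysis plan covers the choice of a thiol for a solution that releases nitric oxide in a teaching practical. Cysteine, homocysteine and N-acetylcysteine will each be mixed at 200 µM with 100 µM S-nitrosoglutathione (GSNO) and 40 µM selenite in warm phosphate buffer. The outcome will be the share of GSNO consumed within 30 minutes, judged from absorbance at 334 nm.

The natural first analysis would rank the thiols by their final absorbance. That could wrongly reject cysteine, because from about 10 µM selenite upward its trace falls and then recovers as secondary products accumulate. Subtracting A500 leaves this interference in place. The other two thiols form absorbing products more slowly, so their endpoints may be usable but need checking.

We will therefore record GSNO alone, add selenite followed by thiol, and acquire spectra at 30-second intervals for 30 minutes. Each thiol will have one control lacking selenite and another lacking GSNO. The latter will not be subtracted, since GSNO may change product formation.

For homocysteine and N-acetylcysteine, the endpoint will be accepted provided that A = A334 − A500 shows no rebound and the GSNO-free blank does not rise. Every rebounding trace will be summarized as at least (A_start − A_min)/A_start decomposed, with the time of the minimum.

A separate cysteine run at 2 µM selenite will give a readable extent for that dose only. No thiol will be ranked as inferior on the strength of a lower bound.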